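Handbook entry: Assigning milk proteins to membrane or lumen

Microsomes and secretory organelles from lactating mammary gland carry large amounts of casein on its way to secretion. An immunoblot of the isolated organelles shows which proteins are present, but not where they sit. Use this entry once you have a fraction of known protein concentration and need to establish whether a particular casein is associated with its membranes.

1. Suspend 100 µg of protein in a final 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. Hold for 30 minutes at 4°C. This decisive step permeabilises organelles and disassembles casein micelles together.
2. Do not substitute carbonate at pH 11.2. Even supplemented with saponin, DTT and 1 M KCl, it leaves luminal material that can float and pass for bound protein.
3. Sediment at 110,000 g for one hour, retain the supernatant, wash in 10 mM HEPES pH 7.4 and sediment again. This removes liberated contents.
4. Load in 60% sucrose beneath 40% and 10% layers and run at 35,000 g for 15 hours, so that membranes rise away from dense material.
5. Immunoblot everything beside an unpermeabilised control. Floating calnexin locates membranes, and essentially complete release of protein disulfide isomerase demonstrates emptying. In rat, β-casein should wash out while a portion of αs1-casein floats.
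6. Revalidate with these markers for other species or cargo, because the supporting evidence is qualitative and confined to rat.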